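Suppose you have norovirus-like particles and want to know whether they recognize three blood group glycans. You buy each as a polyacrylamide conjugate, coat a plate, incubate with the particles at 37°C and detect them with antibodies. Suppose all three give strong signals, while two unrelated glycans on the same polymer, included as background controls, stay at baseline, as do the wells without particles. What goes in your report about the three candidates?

Think back to when a plate like this misleads us. It happens when we take an empty well to mean that a protein does not recognize a sugar. Canine norovirus particles can bind Lewis b on human serum albumin and miss it on polyacrylamide. In a few experiments, they also bind weakly at 4°C to glycans that are negative at 37°C. That is why a candidate that reads blank deserves another carrier, a cold incubation and a comparison with natural glycans.

Now look at our candidates. Not one of them is blank. Whether a false negative comes from poor access, poor coating or a degraded reagent, it is a failure to get signal, and we have signal from all three. The only quiet wells are controls. They tell us that the particles are not sticking to the polymer itself and that the antibodies are not producing the color on their own.

So read this plate just as you normally would. Write that the particles bind all three glycans as polyacrylamide conjugates at 37°C.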